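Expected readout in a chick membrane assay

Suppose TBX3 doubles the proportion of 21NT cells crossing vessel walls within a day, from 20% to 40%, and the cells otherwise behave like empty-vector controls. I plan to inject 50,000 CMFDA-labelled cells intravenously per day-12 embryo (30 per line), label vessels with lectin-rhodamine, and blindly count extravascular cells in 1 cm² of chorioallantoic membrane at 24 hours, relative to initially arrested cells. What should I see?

I first wonder whether one square centimetre will contain enough cells. The membrane covers very roughly 50 to 100 cm² at this age, and some injected cells will lodge in the embryo. If a tenth to a half arrest in the membrane, I get roughly 50 to 500 cells per cm². Even the low end gives about 10 versus 20 extravascular cells per embryo, which is ample with 30 embryos per line. Normalising to initial arrest in the same region absorbs differences in delivery.

Could I lose or multiply cells before counting? CMFDA is retained after reacting with intracellular thiols and normally remains visible for a day, even after a division. Death after crossing would lower my counts and division would raise them, but either would have to differ substantially between lines to erase a twofold effect, and I am assuming they otherwise behave alike. The lectin outlines the vessels, so optical sectioning should distinguish cells inside from those just outside.

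I should therefore see about twice as many extravascular cells per initially arrested cell with TBX3, near 40% versus 20%. For 100 arrested cells, that means about 40 versus 20, with shared death or division shifting the absolute values more than the ratio.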